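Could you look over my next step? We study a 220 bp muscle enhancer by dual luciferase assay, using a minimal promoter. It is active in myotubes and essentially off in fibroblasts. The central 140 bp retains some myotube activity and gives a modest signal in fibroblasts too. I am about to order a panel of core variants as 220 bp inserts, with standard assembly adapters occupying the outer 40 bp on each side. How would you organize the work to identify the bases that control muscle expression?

The natural first move is to order the whole panel, reasoning that ends you can remove are ends you can overwrite. Hold that order until you have tested the overwriting. A core can work alone yet give no signal between replacement flanks, because the two designs have different spacing and junctions. Your entire panel could read at background. The fibroblast signal already suggests that your core is controlled differently from the complete enhancer.

1. Keep the native 220 bp as your reference unless a shorter piece proves equally specific.
2. Build the decisive comparison first. Delete the left flank, the right flank and both. In three more plasmids, replace those same stretches with your adapters at unchanged length.
3. Transfect both cell types, including the reference and a promoter-only control. Divide firefly by Renilla signal, then express that ratio relative to the promoter-only control within each cell type. Test the core reversed as well, to see whether its activity depends on orientation.
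4. If a replacement is silent, repeat it with independent DNA preparations and transfections, checking that Renilla and the reference behave normally. Try a second, unrelated replacement and native fragments of intermediate length. An accidental repressor site becomes less plausible if each flank silences the reporter when replaced separately.
5. Assay the core halves and a few block mutations for opposing activating and repressing effects. Rebuild informative changes in the reference.
6. Order the panel as drawn only if the adapters preserve both strength and muscle specificity. Otherwise, retain the native flanks, move the adapters outside them and verify that parent first.

Evidence for this kind of disagreement is limited, so I cannot give you odds for your enhancer, but these few plasmids will check it. Your conclusions will apply to the constructs assayed, and the chromosomal locus may behave differently.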